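Can too much reagent look like too little? Apparently so. To tag ketones in natural organic matter, chemists convert them to amines with ammonium acetate and cyanoborohydride. A middle dose labels best, while a large excess does nearly as badly as an underdose. Nobody knows why. The general warning is that responses can turn downward.

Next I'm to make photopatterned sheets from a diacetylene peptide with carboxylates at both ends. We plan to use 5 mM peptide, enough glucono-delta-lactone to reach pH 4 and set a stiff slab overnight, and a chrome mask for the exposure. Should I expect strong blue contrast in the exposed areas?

The acidifier is my reagent dose, and colour is my labelling yield. We've chosen a forceful setting without trying any other, so I suspect weaker contrast than we could get. Worse, I might read a faint pattern as insufficient assembly and add more acid.

Unlike the ketone case, there is a likely explanation here: diacetylenes need a precise geometry to join, and stiffness doesn't ensure it. A glutamate-bearing amphiphile loses polymer yield when its charge is suppressed, and reacts best while freely flowing at pH 7. My two-ended molecule needs its own test.

I'll start at pH 7 without added salt, compare pH 4, 5 and 9 at equal concentration and exposure, and choose by absorbance integrated over 400 to 700 nm. If a liquid wins, I'll hold it in a PEG matrix set at that pH for patterning.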